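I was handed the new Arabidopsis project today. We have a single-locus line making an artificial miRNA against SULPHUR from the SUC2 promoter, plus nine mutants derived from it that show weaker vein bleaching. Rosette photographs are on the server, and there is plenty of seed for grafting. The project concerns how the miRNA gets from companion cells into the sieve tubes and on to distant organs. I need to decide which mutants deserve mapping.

First I will graft each mutant, and the parent, onto reporter-free rootstocks and measure how much miRNA reaches the roots relative to what the shoot contains. That tests the journey we care about.

Is there any reason to change reporters? SUC2 causes trouble when vein halos are used to judge local spread, because phloem delivery through primary plasmodesmata can conceal defective secondary ones. That question would call for an epidermal ATML1 source. But my project is about phloem entry and long-distance transport, so the phloem contribution is exactly my signal. I will use the line we have.

My order of work is as follows.

1. I will set up replicate grafts of matching age, remove any roots formed by the scions, and include wholly non-transgenic grafts to establish background.
2. While they heal, I will calculate chlorotic area over total rosette area from the photographs, to record each phenotype against the parent.
3. I will harvest scions and rootstocks separately, quantify the artificial miRNA with the same normalisation throughout, and divide the rootstock value by the scion value for each graft.
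4. I will run hemizygous reporter scions or a biogenesis mutant alongside. A plant that merely makes less should have less at both ends, with a ratio close to the parent's. A transport mutant might also make less, so a faint shoot signal alone will not get anything thrown out.
5. I will check AGO1 loading, since a plant that uses the miRNA poorly could also have greener veins.

Mutants with a reproducibly reduced ratio and normal loading go forward for mapping. The ratio cannot by itself separate entry, transit and unloading, so I will describe them as candidates for impaired long-distance delivery. I can sow for the grafts tomorrow.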